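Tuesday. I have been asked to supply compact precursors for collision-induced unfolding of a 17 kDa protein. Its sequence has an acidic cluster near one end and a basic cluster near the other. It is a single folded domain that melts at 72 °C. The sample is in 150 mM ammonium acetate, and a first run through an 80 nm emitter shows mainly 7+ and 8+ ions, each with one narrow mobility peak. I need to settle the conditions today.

Do those clusters call for a weaker buffer? They would if this were a disordered chain held compact by their attraction. Then even ammonium acetate would screen them, shifting the ions towards higher charge and extended shapes, and I would drop to about 20 mM. But this is a stable fold, far below its melting temperature, and its packed core sets its size. The narrow, low-charge envelope agrees. I will keep the 150 mM ammonium acetate, use gentle source settings, isolate the 7+ ion and run the usual voltage ramp.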